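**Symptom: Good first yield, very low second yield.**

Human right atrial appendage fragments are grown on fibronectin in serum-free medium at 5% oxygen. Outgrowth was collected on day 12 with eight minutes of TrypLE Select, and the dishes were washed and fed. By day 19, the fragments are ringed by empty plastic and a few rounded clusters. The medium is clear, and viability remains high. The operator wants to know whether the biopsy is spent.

**Likely cause:** Suspect failed attachment first. The enzyme has probably removed the fibronectin, leaving newly released cells nothing to grip. Further washing and feeding will not replace it.

**Remedy:** Cover the dish and tissue with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, then return to medium. Repeat after every harvest, once the enzyme is rinsed out, however well coated the dish was originally.

**Check:** This explanation is inferred from limited observations. Keep one dish untreated and see whether cells spread outward more readily in the recoated ones.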